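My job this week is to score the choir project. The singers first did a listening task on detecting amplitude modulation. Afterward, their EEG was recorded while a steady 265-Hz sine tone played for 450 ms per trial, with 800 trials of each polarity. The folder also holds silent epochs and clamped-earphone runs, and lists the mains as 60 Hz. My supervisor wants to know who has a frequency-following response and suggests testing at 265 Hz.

I first need to know which frequencies reached the ear during the EEG. Had that tone been amplitude-modulated, I would include the uncontaminated sidebands at carrier ± modulation rate, since a healthy person sometimes shows a response only there. But modulation belonged to the listening task. The recording used a steady sine, so there are no sidebands, and my supervisor's single target is right.

I will average each polarity, take the difference and transform 30 to 430 ms without padding. That window contains 106 complete cycles. Next I will compare the power at 265 Hz with the mean of 16 adjacent bins, eight per side. They span 245 to 285 Hz, which avoids the hum at 240 and 300 Hz. The ratio has to beat 3.29, the 0.05 point of F(2, 32).

Running the same calculation on equally many silent epochs will estimate my false positives, and the clamped runs will check for leakage. Singers who fall short get "not detected" once I have reviewed their noise and trial counts. I cannot conclude that their hearing is impaired.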